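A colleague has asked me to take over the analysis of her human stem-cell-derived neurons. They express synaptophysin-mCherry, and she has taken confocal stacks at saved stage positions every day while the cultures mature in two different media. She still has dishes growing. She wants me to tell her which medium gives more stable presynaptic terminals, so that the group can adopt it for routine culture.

My first question is whether I could recognize a punctum tomorrow. In developing axons, puncta can slide along, break apart or join up within minutes. Overnight matching would read each slide as a terminal dying and another appearing, probably most often in the youngest cultures. I might reject a medium simply because it encourages movement. Selecting the largest spots won't protect me, as those can wander too.

From her stacks, then, I'll extract counts per volume, D, holding detection settings constant and setting aside days when punctum brightness shifts. I'll graph 100 × (D₂ − D₁)/D₁ for each position and group positions by dish. That tells her which medium gives more net gain, though it cannot establish terminal survival.

I'll ask to film the remaining dishes at early and late stages, collecting two stacks a minute for half an hour. There I can follow single puncta and compare splits, merges and the share of small and large ones moving in five minutes. I'm borrowing from slim evidence in mouse cortex, so I'll also check whether her puncta actually travel beyond a plausible matching distance.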